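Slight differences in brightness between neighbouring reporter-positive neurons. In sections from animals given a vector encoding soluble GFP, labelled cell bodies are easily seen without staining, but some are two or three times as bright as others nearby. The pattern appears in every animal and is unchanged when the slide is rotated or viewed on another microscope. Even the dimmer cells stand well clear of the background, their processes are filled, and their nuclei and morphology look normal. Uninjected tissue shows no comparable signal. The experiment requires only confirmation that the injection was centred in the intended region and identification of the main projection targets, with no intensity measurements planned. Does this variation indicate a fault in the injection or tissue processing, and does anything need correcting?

No, this is normal, and nothing needs correcting. Neighbouring neurons take up different numbers of vector genomes and differ in promoter activity and size, so a two- or threefold spread in brightness is expected. Filled processes, healthy morphology and blank uninjected tissue all indicate that the injection and processing worked.

Go ahead with the mapping, treating bright and dim cells alike as labelled. Locate the injection centre from the needle track and the densest cluster of cell bodies, using a low-power overview and a nuclear counterstain to match it to the atlas. Note any spread into adjacent regions or up the track, since those cells also contribute projections.

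Use a short exposure for the injection site, because saturation exaggerates its size, and a longer one for the targets, where axons are much fainter. Look for branching fibres with varicosities to distinguish terminal fields from axons passing through.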